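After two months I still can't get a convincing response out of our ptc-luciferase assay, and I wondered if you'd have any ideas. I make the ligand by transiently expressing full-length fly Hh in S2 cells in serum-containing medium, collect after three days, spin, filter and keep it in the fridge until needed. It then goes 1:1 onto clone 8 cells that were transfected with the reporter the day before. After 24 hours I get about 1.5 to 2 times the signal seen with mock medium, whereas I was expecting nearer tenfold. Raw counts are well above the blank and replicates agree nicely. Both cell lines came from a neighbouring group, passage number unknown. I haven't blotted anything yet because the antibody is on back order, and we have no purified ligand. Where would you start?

I'd start by switching to an HhN construct, truncated at the cleavage site after residue 257. Full-length Hh needs cholesterol to cleave itself, and even the mature ligand mostly stays on the producing cells, so your medium is probably just weak. HhN is released much more freely and is the usual choice for this assay.

Check transfection with GFP, collect after three or four days and test the medium fresh at 10, 25 and 50%. Activity can fade in the fridge, so freeze single-use aliquots at minus 80°C, and use a low-binding filter or just spin.

Meanwhile, cotransfect your existing Hh plasmid with the reporter directly into clone 8 cells, alongside an empty vector control, and read after two to three days. Strong induction shows that the cells and reporter work and puts the blame on the medium, with no antibody needed.

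If that is weak too, sequence the Hh plasmid and reporter, and get fresh clone 8 cells from the DGRC, since responsiveness can drift. Make sure their medium includes insulin and fly extract. High basal signal can also compress the fold change, so try less reporter, normalise to Renilla and extend treatment to 48 hours.

If you need the cholesterol-modified ligand specifically, give the S2 cells a cell culture cholesterol concentrate at 1× from the end of transfection until collection. They can't make sterols, and serum may supply too little for efficient cleavage and secretion. Supplement the mock too, and compare with an unsupplemented batch, as the gain may be modest. If it's still weak, coculture your producing S2 cells with the reporter cells instead of transferring medium.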